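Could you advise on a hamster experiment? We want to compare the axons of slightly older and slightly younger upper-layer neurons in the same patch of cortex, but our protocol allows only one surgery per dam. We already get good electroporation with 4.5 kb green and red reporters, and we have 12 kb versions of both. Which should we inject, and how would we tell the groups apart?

Inject the 4.5 kb green and 12 kb red plasmids together at equal molarity, keeping total DNA at or below about 4 µg/µL. Equal lengths would largely label the same cells.

Expect green-only neurons to be older and deeper on average, and double-labeled neurons younger and more superficial. Dilution suggests the reverse, but small DNA seems to move farther through tissue, catching cells already departing the ventricle.

The cohorts will overlap, and I am extrapolating from mice, so first measure their depths within each pilot brain and confirm birth order with EdU.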